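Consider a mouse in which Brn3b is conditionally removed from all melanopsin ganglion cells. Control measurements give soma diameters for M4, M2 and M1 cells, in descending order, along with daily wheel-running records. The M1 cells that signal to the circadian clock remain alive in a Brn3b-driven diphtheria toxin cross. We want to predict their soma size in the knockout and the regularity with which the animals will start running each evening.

Let x be expression and T the level at which the toxin kills. Survival implies x < T, which allows x > 0. Approximate soma size across subtypes as S = a + bx, with b positive. If Brn3b drives part of that trend, deletion reduces S whenever x is positive, even in the smallest subtype.

Therefore, measure x as background-subtracted in situ intensity in retrogradely labeled controls. If it exceeds knockout signal, predict smaller somas and more variable running onsets despite continued entrainment. This simplified model gives direction only, so obtain magnitude from pilot animals.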